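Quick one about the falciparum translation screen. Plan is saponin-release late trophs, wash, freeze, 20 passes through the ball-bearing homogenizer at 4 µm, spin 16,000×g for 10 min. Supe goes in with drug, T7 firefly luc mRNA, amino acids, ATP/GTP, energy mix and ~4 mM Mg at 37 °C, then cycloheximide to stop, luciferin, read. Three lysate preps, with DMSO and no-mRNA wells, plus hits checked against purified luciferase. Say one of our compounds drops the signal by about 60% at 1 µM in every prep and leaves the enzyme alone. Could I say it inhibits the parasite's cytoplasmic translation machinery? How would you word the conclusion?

Lysate translation assays were worked out largely in reticulocytes and wheat germ, and they rely on one population of cytosolic ribosomes making essentially all the product. Your material could in principle supply others, from the mitochondrion, the apicoplast or the host cell.

For organellar ribosomes to explain a 60% drop, they would have to make at least 60% of the luciferase. That is very unlikely. They are a small minority in trophozoites, and organelles that survive homogenization should largely pellet at 16,000×g. Any released ribosomes would need their own factors and formylated or otherwise suitable initiator tRNA, now heavily diluted, and would have to initiate efficiently on your reporter. Host ribosomes are similarly unconvincing in ordinary leukocyte-depleted cultures, since mature red cells have essentially none, and saponin plus washing removes most host cytosol. Adding cycloheximide at time zero to a few wells would confirm that the signal comes from 80S ribosomes and give you a positive control.

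The more relevant limit is that light output also depends on intact mRNA, charged tRNAs and energy regeneration. Your counterscreen excludes direct luciferase inhibition, but leaves these open. Nonspecific RNA binding or inhibition of the energy system is a less likely explanation at 1 µM, while a synthetase inhibitor would still count as a translation inhibitor. This mainly limits how precisely you can name the target.

So yes, your reading is reasonable, provided you tie it to the extract. I would write: "Compound X inhibits P. falciparum cytoplasmic translation in a cell-free extract, reducing luciferase reporter output by approximately 60% at 1 µM in three independent lysates without inhibiting purified luciferase." Claims about binding the ribosome itself, selectivity over human translation, or killing parasites by this mechanism would need separate experiments.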